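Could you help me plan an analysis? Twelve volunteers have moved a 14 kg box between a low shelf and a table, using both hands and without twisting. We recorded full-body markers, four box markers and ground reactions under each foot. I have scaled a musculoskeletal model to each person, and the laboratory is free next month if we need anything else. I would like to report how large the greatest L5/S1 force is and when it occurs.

Each of your recordings contains two gradual handovers, as weight passes from furniture to hands and back again. The usual calculation gives each hand F = −(m/2)(a − g), with box mass m, acceleration a and gravity vector g. It therefore applies full weight while the furniture still carries some, just when spinal load tends to peak. Expect peaks in the first and last quarters of handling to be up to about 25% too high, early at pickup and late at placement.

Since you want peak size and timing, book the laboratory.

1. Fit six-axis load cells to the handles and record them simultaneously with the force plates. This matters more than anything else.
2. Use the box markers to transform forces, moments and application points into laboratory coordinates. Apply these as external loads over the whole cycle. Leave out the box's mass, or you will count it twice.
3. For your existing recordings, use the formula and find pickup and placement from the box's vertical trajectory. Its first movement need not mean full hand support.
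4. Cut each handling phase into quarters and extract early and late peaks separately. Those in the outer quarters are provisional, however well they repeat.
5. Plot the vertical pelvis residual, the artificial force that balances the model against your measured ground reactions. Its peak should be below 5% of peak net external force, and its root-mean-square (RMS) below 5% of RMS net external force. Watch the peak especially, because averaging can hide a brief failure. Distrust spinal loads at any spike.
6. Report mid-phase loads more confidently, but never as the task maximum. Describe unverified peaks as uncertain in size and timing and probably high, and validate them before any comparison with injury limits.

Experience differs between laboratories, so run your new trials both ways to see whether this holds for you. Do not simply subtract a percentage from the old results.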